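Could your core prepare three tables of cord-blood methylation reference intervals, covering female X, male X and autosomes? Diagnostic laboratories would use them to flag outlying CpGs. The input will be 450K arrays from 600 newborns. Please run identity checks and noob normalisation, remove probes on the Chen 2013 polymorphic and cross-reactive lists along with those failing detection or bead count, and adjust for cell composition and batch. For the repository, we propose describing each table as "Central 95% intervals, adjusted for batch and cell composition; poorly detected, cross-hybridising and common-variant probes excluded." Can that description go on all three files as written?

One sentence would describe three files, so each exclusion has to mean the same thing on X as on the autosomes. Does it?

Detection and bead count are measured on these arrays, whatever the chromosome. Male X gives less signal because there is only one copy, and may lose a few more probes, but poorly detected probes will still have been excluded. X inactivation changes the female distributions, which the separate tables accommodate. Identity checks should catch mislabelled sex, and batch and cell adjustment can be applied to all three sets.

The other two exclusions are inherited from lists, and those are different kinds of object. Cross-reactivity is found by aligning probe sequences to the genome, which works for X probes as for any others. Polymorphism is found by overlaying population variant calls, in which the sex chromosomes are often handled separately or left out. A list can therefore look array-wide while annotating only autosomal variants, and I would not assume that this one covers X.

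Would anyone notice such a gap? The filter would run without error and remove many probes overall. Both X tables would also shrink through the other filters, so they would look cleaned while retaining their common-variant probes.

That matters for diagnostic use. A boy carrying a variant that destroys a normally methylated CpG has no second allele to soften the effect. At a frequency of one or two percent, such carriers could fall far outside the central 95% interval, and a laboratory trusting the description would read an ordinary genotype as abnormal methylation.

The description can go on the autosomal file, but should go on the X files only after we count the polymorphic list's entries by chromosome, separately from the cross-reactive list. If X is represented in plausible proportion to its probes, use the wording on all three. If it is absent or sparse, we should exclude X probes using X-inclusive variant calls at the same frequency threshold, then release those two tables with the additional source named.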